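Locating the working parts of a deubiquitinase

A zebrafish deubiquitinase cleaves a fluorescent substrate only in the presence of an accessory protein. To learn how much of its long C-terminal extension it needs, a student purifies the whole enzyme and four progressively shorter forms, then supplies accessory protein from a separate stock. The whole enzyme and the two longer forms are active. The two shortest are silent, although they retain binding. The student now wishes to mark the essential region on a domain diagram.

Before the diagram is drawn, the shortened forms must themselves be made in the same cells as the accessory protein. A partner can act as a chaperone by shielding a sticky surface. An intact enzyme may recover from being made without it, whereas a shortened one may need shielding from the outset. The damaged protein can still bind, so both of the student's reassuring observations are compatible with a false boundary.

Place an N-terminal tag on every form, including the whole enzyme, and co-express each with the partner from a dual-expression vector. Capture the tag and gel filter, rejecting aggregates. Should several stoichiometries appear, resolve them by ion exchange and check their masses by light scattering where available.

Quantify both subunits on a calibrated gel and assay at matched enzyme concentrations. Because dilution can separate a weak complex, supplement with free partner until the rate levels off. Under identical conditions, assay each enzyme purified alone, with and without saturating partner. Partner alone and a co-expressed active-site mutant serve as checks for contaminating activity. Express each initial rate per enzyme as a fraction of the full-length rate from the same route, and determine substrate kinetics for the active forms.

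A form that works by both routes lacks nothing essential in vitro. One that works only after co-expression has lost a region unnecessary for catalysis, though probably useful for assembly or recovery from aggregation. Failure by both routes suggests a true requirement, provided the complex is soluble and unaggregated. If the partner does not co-purify, suspect binding or folding.

Support for this behaviour is narrow, the mechanism is inferred, and rescue may be incomplete. To probe it, heat the enzyme slowly with zero to two equivalents of partner while recording light scattering. A chaperoning partner should delay aggregation, while an unrelated protein should not. Any role for the extension in the fish needs separate testing.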